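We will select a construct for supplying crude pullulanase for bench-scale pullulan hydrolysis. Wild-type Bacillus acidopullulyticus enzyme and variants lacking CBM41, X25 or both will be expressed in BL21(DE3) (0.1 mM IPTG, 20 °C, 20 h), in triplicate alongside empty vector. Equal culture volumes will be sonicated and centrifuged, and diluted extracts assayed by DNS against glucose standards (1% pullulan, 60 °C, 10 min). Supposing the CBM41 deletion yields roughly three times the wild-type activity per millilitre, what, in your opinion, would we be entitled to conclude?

I'll follow the enzyme from the cell to the colour reading. Some of what is translated folds, some aggregates and some is degraded. Sonication releases the soluble portion, and centrifugation leaves inclusion bodies and unbroken cells behind. If the medium is removed first, any leaked enzyme goes too. What reaches the assay therefore reflects cell density, expression, folding and recovery together, just as the working preparation would.

My first hesitation is that removing CBM41, a glucan-binding module, could change activity per milligram. Threefold activity could mean more soluble enzyme, a faster enzyme, or much more of a somewhat poorer one. That could matter greatly for a claim about expression. But the aim is to supply crude activity against pullulan, and every one of those explanations delivers it.

Next I follow the product. Pullulan is cut towards maltotriose, and DNS responds to the new reducing ends. Glucose standards give glucose equivalents, but that calibration is shared by all constructs and largely cancels in the ratio. Reducing material from the extract or substrate appears in the empty-vector control, and after dilution and subtraction it is very unlikely to create a threefold difference, given readings in the linear range.

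I would conclude that the CBM41 deletion supplies about three times as much recoverable soluble pullulanase activity per millilitre of culture as wild type under these expression and assay conditions, and I would select it unless another variant does better. I would not claim threefold more protein, improved catalysis or equal stability over hours at 60 °C, since those were not measured. None of that is needed to choose it and dose the bench hydrolysis by measured units.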